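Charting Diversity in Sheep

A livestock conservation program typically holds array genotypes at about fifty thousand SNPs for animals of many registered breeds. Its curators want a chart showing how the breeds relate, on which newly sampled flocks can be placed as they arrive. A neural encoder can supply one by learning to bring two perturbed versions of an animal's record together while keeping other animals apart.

The type of perturbation matters more than its quantity. Marking genotypes as missing appears prudent because it preserves true information, but preserving ancestry does not compel a network to use it. For distinct breeds, masking alone may produce around four times as many errors on unseen animals as allele flipping, and heavier masking does not close the gap.

Each version should therefore receive its own flipping probability, uniform on 0 to 0.99. A flipped marker moves by one allele: either homozygote becomes heterozygous, and a heterozygote becomes either homozygote with equal probability. Nothing in the input reveals which markers moved. Supplementary masking follows at an independently sampled rate, and the four resulting states are one-hot encoded. Two convolutional and three dense layers, ending in a three-dimensional unit vector, make a suitable encoder.

Support for this advice is limited across architectures. Readers should train with and without flipping under several seeds and compare three-nearest-neighbor breed accuracy on reserved animals. Flipping may be inappropriate when the aim is to estimate individual marker effects.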